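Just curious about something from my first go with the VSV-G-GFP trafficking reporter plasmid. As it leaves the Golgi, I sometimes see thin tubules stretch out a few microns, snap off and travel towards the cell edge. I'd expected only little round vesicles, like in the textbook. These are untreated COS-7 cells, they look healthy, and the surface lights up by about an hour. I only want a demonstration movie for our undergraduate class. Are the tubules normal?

Yes, they're normal. VSV-G-GFP commonly leaves the Golgi in tubules several microns long, which are pulled out along microtubules, detach and travel to the cell surface. Textbooks simplify these carriers into round vesicles. Healthy cells and surface delivery by about an hour are just what you want.

For the class movie:

- Choose a flat, moderately bright cell and start about 30 to 40 minutes after release, when Golgi exit is usually busy.
- Take a frame every second or so for three to five minutes, keeping the light low.
- Let the Golgi saturate a little so the faint tubules show up.

Play it at 15 to 20 frames per second with a timer and scale bar. Inverted greyscale makes the tubules much easier to see on a projector.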